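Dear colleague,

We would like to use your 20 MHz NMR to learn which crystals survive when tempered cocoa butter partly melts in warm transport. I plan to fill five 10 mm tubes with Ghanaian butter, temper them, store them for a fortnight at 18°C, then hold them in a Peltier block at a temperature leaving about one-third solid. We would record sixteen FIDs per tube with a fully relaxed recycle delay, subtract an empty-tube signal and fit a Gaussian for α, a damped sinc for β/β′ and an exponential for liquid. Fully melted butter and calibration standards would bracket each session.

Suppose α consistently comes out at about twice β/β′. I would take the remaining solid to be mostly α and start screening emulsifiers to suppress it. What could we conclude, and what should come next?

Before naming the fitted components, we should ask which crystals could exist in that tube. Tempered cocoa butter stored at 18°C should be mainly form V, a β polymorph melting at roughly 32 to 34°C. To leave one-third solid, we would probably hold it near 30°C. The α form melts in the low twenties or below, and warming β does not convert it into α. A residue that is two-thirds α would therefore be very hard to explain.

Could α form during measurement? It would need substantial cooling, which is unlikely during a brief transfer from the block. Poor tempering is no better an explanation, since any α should have transformed during the fortnight or melted on warming. Full relaxation removes saturation bias, and the empty-tube subtraction handles probe background.

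That leaves the assignment. The FID reports proton coupling and mobility, and we infer crystal form from its shape. The shapes expected of cool, well-ordered crystals need not hold for crystals close to melting and surrounded by oil. Chain motion and disordered surfaces can weaken the oscillation that identifies β, and the fit can then hand that signal to the Gaussian. Receiver dead time makes the two amplitudes still easier to trade against each other. Because every tube shares these conditions, we could get the same wrong ratio five times. Melted butter checks the liquid response, and ordinary standards check the solid fraction, but neither tests how warm β crystals divide between our two solid terms.

I would conclude only that the fit assigns about two-thirds of the solid signal to a Gaussian, and I am very confident that calling it α risks chasing an absent phase. Before screening emulsifiers, I would take one further step: run X-ray diffraction on identically treated butter at the holding temperature. A strong line near 4.6 Å would indicate surviving β, which I expect, whereas α would give a single line near 4.2 Å.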